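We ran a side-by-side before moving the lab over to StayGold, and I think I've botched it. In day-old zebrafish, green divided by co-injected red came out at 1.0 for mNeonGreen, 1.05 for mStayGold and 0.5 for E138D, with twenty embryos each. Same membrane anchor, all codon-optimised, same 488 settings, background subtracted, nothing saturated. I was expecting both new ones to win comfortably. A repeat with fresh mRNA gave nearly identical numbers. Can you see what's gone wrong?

Nothing has gone wrong. With membrane-targeted mRNA in day-old zebrafish at 488 nm, mStayGold is about as bright as mNeonGreen and E138D about half as bright. StayGold's big advantage is photostability. Your controls are sound and the result repeated.

Brightness in an embryo also depends on folding, maturation and turnover, so purified protein figures can overpromise, though which is responsible here isn't known. Divide your usual power by relative brightness, which means the same power for mStayGold and double for E138D. Even then, E138D should outlast mNeonGreen, so don't underexpose it.

To confirm the bleaching gain, run a few hundred frames on about five embryos each, at realistic powers matched for starting signal, since equal power flatters dim proteins. Plot green alone against its starting value, because red bleaches too. If mStayGold holds up better, as it should, adopt it for long movies. For snapshots, your mNeonGreen constructs are fine. Remeasure for other stages, fusions or stable lines, where the ranking may differ.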